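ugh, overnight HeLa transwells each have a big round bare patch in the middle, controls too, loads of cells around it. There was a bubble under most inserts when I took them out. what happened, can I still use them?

The bubbles almost certainly did it. Air trapped under an insert keeps that part of the membrane from touching the lower medium, so cells there get no attractant and have no liquid to emerge into. That leaves a round bare patch with normal migration around it, in controls too.

I wouldn't use these for final numbers. Each bubble blocked a different area for an unknown time, so whole-membrane counts and dye elution will be unreliable. You can still get a rough preview by counting equivalent fields well clear of both the patch and the rim in every insert. Label that as preliminary, and photograph the membranes before tossing them. Any inserts with no bubble and even coverage are fine, provided their controls are too.

For the repeat, warm and equilibrate the medium in the incubator for 30 to 60 minutes, because cold medium releases gas as it warms. Fill the wells first, usually 600 µL for a 6.5 mm Transwell or 750 µL for some other brands, and stop at the pipette's first stop so you don't blow in air. Lower each insert at an angle so one edge wets first, then add your cells in 100 to 200 µL. Look at the plate from underneath right away and again after 30 minutes or so in the incubator. If you see a bubble, lift the insert with sterile forceps and reseat it at a tilt.

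If the patch comes back without bubbles, stain one spare insert without swabbing it. A bare center on top as well points to uneven seeding, so mix the cells well, use 200 µL, avoid swirling and let the plate sit level for 15 minutes before incubating. If the patch only shows up after swabbing, check that you aren't pressing the underside against the bench or well bottom and rubbing off the migrated cells.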